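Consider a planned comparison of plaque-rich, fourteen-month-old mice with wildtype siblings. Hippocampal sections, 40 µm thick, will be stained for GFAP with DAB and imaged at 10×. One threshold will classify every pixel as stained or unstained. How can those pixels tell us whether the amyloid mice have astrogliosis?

Split the thresholded mask by object size. In a region of area A, let objects of at least 1400 µm² occupy area L, and smaller ones area S. Every positive pixel belongs to one class, so total coverage is 100(L + S)/A. This falls whenever S/A loses more than L/A gains, which can happen in plaque-rich mice despite focal astrogliosis. Filtering out the small objects leaves clustered coverage, 100L/A, exposing the gain. Findings vary between labs, so check each measure's direction against your own wildtypes, and report both by subregion.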